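Counting glowing cells is supposed to tell us which DNA vector gets in best. From my reading, though, a vector encoding a brighter protein can win without delivering any better, probably because faint cells in the rival sample are lost against their natural background glow.

Ancestry maps are likewise used to detect selection. At fine scales, Neanderthal DNA can seem favoured where chromosomes seldom recombine, probably because inherited pieces stay longer there and are easier to find. In both cases, something that merely boosts the signal seems to earn credit as the property under study.

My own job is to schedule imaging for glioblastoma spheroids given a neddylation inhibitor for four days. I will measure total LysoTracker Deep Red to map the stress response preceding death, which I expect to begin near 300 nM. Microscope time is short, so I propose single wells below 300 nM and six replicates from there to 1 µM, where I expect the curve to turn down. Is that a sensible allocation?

My counterpart to protein brightness and segment length is the quantity of live tissue. Untreated spheroids will have the most, and may look the most stressed. Slower growth alone could lower the total well before anything dies, leaving my single wells to cover the first decline. Unlike a reporter, size can't just be made identical, since changing it is part of the drug's action. I have to measure it.

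What is known from prostate spheroids is that Deep Red occupies the viable outer layers, and its total follows ATP downward without a senescence peak. In a line sensitive to this kind of inhibitor, it can halve at doses well below the midpoint for caspase activation. I can only suspect the same of glioblastoma. I'll first run evenly replicated doses from 3 nM to 3 µM, recording area, mean intensity, caspase signal and same-well ATP. If the total follows ATP, I'll label it viability and concentrate the remaining replicates around the observed decline.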